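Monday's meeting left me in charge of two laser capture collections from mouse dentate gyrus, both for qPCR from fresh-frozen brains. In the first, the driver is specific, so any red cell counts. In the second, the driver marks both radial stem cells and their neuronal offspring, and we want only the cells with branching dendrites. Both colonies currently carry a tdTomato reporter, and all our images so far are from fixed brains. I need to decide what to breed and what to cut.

The deciding question is whether I need to see processes. I cannot simply air-dry slides from both colonies, because soluble reporters seem to drain out of unfixed cells once they thaw.

For the first collection, somata will do, so tdTomato gets a pilot before I replace it. I will embed the tissue fresh, as snap-freezing beforehand costs considerable signal. I will barely warm each section onto a precooled slide, keep it frozen, and hurry it through 70%, 95% and 100% ethanol and xylene. Success varies among labs, so I want to see distinct cell bodies myself.

For the second, I cannot count on that handling to show dendrites. I will breed in ChR2-YFP, whose multipass anchor holds fluorescence in somata and dendrites through processing, and induce about 10% of cells. Those 10–12 µm sections can dry for five minutes before 30-second baths of 75%, 95% and 100% ethanol and a one-minute xylene bath. I will confirm on unfixed slides that single arbors are recognizable at 40×, then check the captured pools with neuronal and stem cell markers.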